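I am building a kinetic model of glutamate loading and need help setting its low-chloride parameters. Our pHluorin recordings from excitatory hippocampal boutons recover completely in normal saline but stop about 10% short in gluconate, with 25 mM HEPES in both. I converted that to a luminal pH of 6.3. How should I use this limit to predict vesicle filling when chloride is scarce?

Hold off fixing pH 6.3 until you have recorded chloride, gluconate and methanesulfonate at both 5 and 25 mM HEPES. With little chloride, the buffer captured during endocytosis can set the endpoint, even though your baths contain equal HEPES. Your model could therefore mistake a recipe for a biological limit. Fit free plateaus, and obtain acidification rates from the decay during a rapid pH 5.25 quench after stimulation. If weaker buffering or methanesulfonate restores full recovery but slowing remains, model a chloride-dependent rate with explicit luminal buffering. Evidence here is sparse, so use your own measurements.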